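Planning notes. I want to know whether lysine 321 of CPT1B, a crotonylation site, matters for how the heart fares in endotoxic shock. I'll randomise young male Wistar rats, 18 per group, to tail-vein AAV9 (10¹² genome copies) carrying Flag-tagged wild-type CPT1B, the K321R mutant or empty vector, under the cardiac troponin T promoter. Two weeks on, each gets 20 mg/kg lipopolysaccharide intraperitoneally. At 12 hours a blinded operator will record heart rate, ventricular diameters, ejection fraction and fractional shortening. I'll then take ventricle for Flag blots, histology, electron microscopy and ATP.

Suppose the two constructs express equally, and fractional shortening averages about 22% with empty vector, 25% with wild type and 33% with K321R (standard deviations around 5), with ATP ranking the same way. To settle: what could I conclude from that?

The vector has to reach cardiomyocytes, and its product has to enter the outer mitochondrial membrane, where it works alongside the rat's own CPT1B. Two weeks is fairly early for AAV9, and some cells will be missed, but incomplete delivery and the remaining native enzyme would tend to shrink a difference between constructs. Equal Flag signals also make it unlikely that the mutant wins simply by accumulating more protein.

Next comes what happens to the residue. Lysine 321 could be crotonylated, carry another modification such as an acetyl group, or remain free. Arginine keeps the positive charge but removes all those options, and could itself alter catalysis or malonyl-CoA sensitivity. None of your readouts separates these possibilities. That substantially limits any claim about crotonylation, but each is still a way for the residue to matter, which is what you asked.

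Finally, only survivors reach the echocardiogram, and fractional shortening reflects loading and heart rate as well as contractility. This dose may kill some rats by 12 hours, so report deaths by group. Losses would have to be heavy and uneven to create a gap of 1.6 standard deviations. Your diameters and heart rates will help reveal loading differences, and the matching ATP ranking favours a real myocardial benefit.

With roughly 18 rats per group, K321R beats wild type by 8 percentage points, with a 95% interval of about 5 to 11. Wild type's 3-point advantage over empty vector is inconclusive. You could conclude that residue 321 matters in this overexpression model: K321R gives better systolic function and higher ATP at 12 hours of endotoxaemia than the same amount of wild-type CPT1B. That is consistent with harmful crotonylation, but attributing it to that modification would need site-specific measurements and enzyme assays, and showing that the benefit is specific to endotoxaemia would need saline-treated groups.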